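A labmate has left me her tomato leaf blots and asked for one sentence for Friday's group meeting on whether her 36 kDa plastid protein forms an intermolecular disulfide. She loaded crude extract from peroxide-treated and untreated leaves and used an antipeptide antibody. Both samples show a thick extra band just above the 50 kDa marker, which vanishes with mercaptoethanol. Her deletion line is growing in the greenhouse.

Writing "forms a disulfide-linked complex" could credit her protein with signal from Rubisco's large subunit. That abundant protein runs here and can pick up more nonspecific antibody signal when unreduced, so vanishing with mercaptoethanol settles nothing. I will compare the band's position and shape with a total protein stain, then run the deletion line without reductant. If the band remains, it is off-target. The effect has little documentation, so her antibody needs this direct check. Until then, my sentence is: "The extra band may be Rubisco background, and disulfide formation remains unresolved."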